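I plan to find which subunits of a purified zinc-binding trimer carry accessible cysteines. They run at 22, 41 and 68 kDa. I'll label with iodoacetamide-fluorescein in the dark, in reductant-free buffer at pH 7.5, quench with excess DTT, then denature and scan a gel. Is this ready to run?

You will assign reactivity by where a tag ends up, which misleads if tags can pass between neighbours. In single-cell secretion assays, for instance, antibody drifts onto other cells' capture particles and makes idle cells look productive.

On a protein, such transfer needs a linkage that can be undone. Rabeprazole-type probes have one, a disulfide formed at a zinc site, which free thiols can strip or move to another subunit. Those probes call for N-ethylmaleimide throughout a labelling of only minutes.

Iodoacetamide, however, makes a stable thioether, so your dye stays on the cysteine it first meets. Capping beforehand would merely block the residues you want to see. Go ahead as written: label, quench and run the gel.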